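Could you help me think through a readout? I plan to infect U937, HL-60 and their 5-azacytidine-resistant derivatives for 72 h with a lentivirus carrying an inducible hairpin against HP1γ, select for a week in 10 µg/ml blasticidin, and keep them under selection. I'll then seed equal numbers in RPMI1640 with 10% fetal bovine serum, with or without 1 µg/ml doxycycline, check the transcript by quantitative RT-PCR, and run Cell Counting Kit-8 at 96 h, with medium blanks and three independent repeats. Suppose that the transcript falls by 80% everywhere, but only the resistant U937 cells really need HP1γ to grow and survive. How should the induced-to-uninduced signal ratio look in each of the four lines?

Your ratio compares each line with itself, so baseline differences in growth rate, dye reduction and blasticidin tolerance largely cancel. Doxycycline does not cancel, because only the induced wells receive it. It can inhibit mitochondrial translation, and CCK-8 measures cellular reducing activity, so it could lower the signal independently of HP1γ. However, 1 µg/ml is only about 2 µM, and substantial killing of these cells generally takes several times more. Over four days in glucose-containing RPMI, I would roughly expect anything from no effect to a 10–20% reduction. To mimic a real survival requirement, it would have to be much stronger and selective for resistant U937. A non-targeting hairpin with and without doxycycline in each line would measure that contribution.

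The other consideration is the assay's ceiling. These cells can double three or four times in 96 hours, so dense seeding could let the uninduced wells plateau or saturate the absorbance reading, pushing a true difference toward one. Starting with roughly 2,000–5,000 cells per 100 µl and reading within the linear range should avoid that. The same divisions help dilute existing HP1γ protein, so an 80% transcript reduction should have time to affect dependent cells, although the first day or two may look normal.

I would expect the ratio to fall clearly below one in resistant U937 and to stay near one, perhaps slightly under, in parental U937, parental HL-60 and resistant HL-60. As rough guides, that might mean 0.3–0.6 for resistant U937 and 0.8–1.0 for the others, with the depth of the drop depending on how quickly the protein runs down. Given equal knockdown, that pattern would support a selective dependence in resistant U937. You would need cell counts and annexin V staining to divide the lost signal between slower growth and death.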